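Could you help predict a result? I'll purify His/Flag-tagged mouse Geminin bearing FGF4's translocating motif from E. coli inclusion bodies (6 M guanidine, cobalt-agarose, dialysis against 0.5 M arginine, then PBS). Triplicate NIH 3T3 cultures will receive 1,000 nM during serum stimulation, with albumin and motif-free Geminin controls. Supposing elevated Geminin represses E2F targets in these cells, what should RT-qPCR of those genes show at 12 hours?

You should see lower levels of E2F target transcripts, such as Ccne1, Cdc6, Mcm3 and Dhfr, with translocating Geminin than with either control. Motif-free Geminin should resemble albumin because little of it enters cells.

By 12 hours after serum stimulation, quiescent NIH 3T3 cells are approaching the G1/S boundary and these genes are being strongly induced. Repression will therefore appear as a blunted rise, and levels may still exceed those in starved cells. Later targets such as Ccna2 may show less separation this early.

Could the tags or the passage through guanidine leave the protein unable to bind its partners? That would be a real risk for a protein with a complex fold, essential disulfides or a cofactor. Geminin is small and largely disordered, and it binds through short motifs and a coiled coil that readily reassembles. Short terminal tags are unlikely to obstruct these, and arginine limits aggregation during refolding. Given your premise, the soluble protein at 1,000 nM should dampen E2F target induction.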